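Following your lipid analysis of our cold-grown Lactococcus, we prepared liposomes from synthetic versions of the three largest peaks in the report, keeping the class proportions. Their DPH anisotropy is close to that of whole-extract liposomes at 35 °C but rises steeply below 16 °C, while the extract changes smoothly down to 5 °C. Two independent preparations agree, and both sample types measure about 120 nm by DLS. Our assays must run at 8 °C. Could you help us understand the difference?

The synthetic mixture is most likely starting to form a gel phase at about 16 °C, while the extract stays fluid. Choosing the three largest peaks preserves the headgroup proportions but loses many minor species, whose unsaturated, cyclopropane and shorter chains collectively hinder packing. Both samples are fluid at 35 °C, so agreement there says little about their behaviour in the cold. Your repeat preparations and matching sizes argue against a preparation fault, and I would not use this mixture at 8 °C.

First compare its chain composition with the fatty acid profile of the whole extract. If the mixture is more saturated or longer chained, that is the likely explanation. Peak height can also misrepresent abundance, because lipids ionise differently. Then check what was purchased, since a mass assignment alone does not establish chain positions or double bond geometry, and a saturated or trans substitute can melt much higher.

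For the next batch, keep the class proportions but replace a quarter, half or all of the highest melting component with a low melting lipid of the same class. DOPG, which melts near −18 °C, and tetraoleoyl cardiolipin are convenient choices for bringing the saturated fraction down to the extract's. If the glycolipid is responsible, use an unsaturated version or the fraction purified from your extract. If ordering persists with saturation matched, try oleoyl (18:1 Δ9) in place of any native cis-vaccenoyl (18:1 Δ11), since a kink nearer mid-chain disrupts packing more. This may not help in every mixture, so measure it with and without the swap. Choose the smallest substitution that matches the extract's anisotropy at 8 °C and stays smooth down to 3 to 5 °C.

Hydrate and extrude at 35 °C or above, then measure both cooling and heating curves in your assay buffer, because magnesium and calcium can raise the transitions of anionic lipids. Hold a sample at 8 °C for the full assay duration too, as ordering can be slow. DSC, if available, would confirm the transition independently of DPH.

If no simple blend matches, expand to five to eight species chosen to reproduce the overall chain distribution. Meanwhile, the whole-extract liposomes are your safest option for the assays.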